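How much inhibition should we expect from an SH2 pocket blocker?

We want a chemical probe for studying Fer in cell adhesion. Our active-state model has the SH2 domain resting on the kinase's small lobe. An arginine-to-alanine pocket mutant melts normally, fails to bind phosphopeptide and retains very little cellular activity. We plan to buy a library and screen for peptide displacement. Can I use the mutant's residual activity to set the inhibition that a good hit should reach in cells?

Best answer: That target assumes the mutation does nothing except empty the pocket. It may also disturb the SH2 surface that stimulates the kinase, even with a normal melt. Anywhere from none to all of your activity loss could arise that way, so a perfect competitor might barely inhibit. Settle this before buying compounds.

1. Write down which SH2 residues touch the kinase in the active model. An autoinhibited model could give you the wrong set.

2. Make both isolated SH2 domains with ¹⁵N labelling and collect ¹H-¹⁵N HSQC spectra without peptide, keeping concentration, temperature, salt and pH the same. This is the key comparison because it reveals what the substitution does by itself. Use ¹³C/¹⁵N protein if you need backbone assignments.

3. Compute Δδ = √[ΔδH² + (0.14 × ΔδN)²] from each residue's proton and nitrogen shift differences. Use the many barely moving peaks as your baseline. Flag values roughly two standard deviations above it, plus peaks that disappear.

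4. Locate those residues on the model. If only the pocket changes, the mutant is a reasonable rough guide to complete blockade. If the contact changes too, do not set a target from it. Find a cleaner substitution by the same procedure, or see whether phosphopeptide activates purified wild-type Fer.

5. Probe the contact with a bulky substitution or charge reversal, verify unchanged peptide affinity, and assay activity. Begin on the SH2 side, since kinase-side changes can damage catalysis. Clustered charges may have to be reversed jointly.

6. If you broke a salt bridge, swap the opposing charge as well. Recovered activity is good evidence that the contact matters.

Should the interface peaks move, tell your team that the intact pocket is required and seems coupled to the interface, while dependence on binding remains open. Such shifts can reflect altered charge without weaker packing. The precedent is also just one substitution in Fes, so your mutant may well pass.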